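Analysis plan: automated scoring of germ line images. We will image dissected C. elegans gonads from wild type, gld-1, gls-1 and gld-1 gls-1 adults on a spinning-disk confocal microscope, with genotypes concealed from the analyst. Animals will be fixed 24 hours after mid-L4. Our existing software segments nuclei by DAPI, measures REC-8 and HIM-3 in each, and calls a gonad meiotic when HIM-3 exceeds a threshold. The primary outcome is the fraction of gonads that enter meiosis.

We will add a phospho-specific SUN-1 (pSUN-1) stain and remove HIM-3 as a requirement for a positive call. Germ cells in gld-1 gls-1 enter meiosis without detectable HIM-3, so the existing rule could report a complete block where none exists. Adjusting the threshold cannot recover a signal lost with these RNA regulators.

The software will order nuclei from the distal tip and apply three rules.

1. A gonad is positive if nucleoplasmic REC-8 falls strongly, crescent-shaped nuclei appear, and nuclei beyond that boundary carry envelope pSUN-1. Isolated stained nuclei may be dividing and do not qualify. Pachytene is not required.
2. A gonad is negative if nucleoplasmic REC-8 persists throughout, without meiotic morphology or marker staining.
3. Conflicting readouts trigger visual review and an independent marker stain.

Each run will include wild type to check antibodies, gld-3 nos-3 as a negative control, and GLH-2 staining to check penetration. Because HIM-3 failure is known from only one allele combination, we will test both markers in every genotype. We will report positive fractions and markers used, claiming entry only.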